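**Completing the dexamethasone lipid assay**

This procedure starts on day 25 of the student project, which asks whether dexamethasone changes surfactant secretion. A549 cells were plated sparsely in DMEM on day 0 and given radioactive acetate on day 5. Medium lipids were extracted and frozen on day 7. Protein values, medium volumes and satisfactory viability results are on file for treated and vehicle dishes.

Cultures left growing unsplit until day 25 secrete poorly, however mature they seem. These were extracted on day 7, around peak secretion, so that concern does not apply.

1. Count the stored extracts and subtract a blank to remove background.
2. Scale counts per millilitre of original medium to the full medium volume, to obtain release per dish.
3. Divide by the recorded protein, because treatment may alter growth.
4. Compare dexamethasone with vehicle normally, since the extracts represent the cells as they were at harvest.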